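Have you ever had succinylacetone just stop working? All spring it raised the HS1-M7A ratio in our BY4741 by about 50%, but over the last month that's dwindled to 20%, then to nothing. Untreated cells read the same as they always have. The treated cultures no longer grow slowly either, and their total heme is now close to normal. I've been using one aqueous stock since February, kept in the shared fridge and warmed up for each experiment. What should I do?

Your stock has most likely gone off, so replace it. The sensor response, growth defect and heme depletion all faded together while untreated cells stayed the same, which says the cells are no longer getting an effective dose. Months in water with repeated warming, and possibly microbial contamination, would fit that gradual decline.

1. Make a fresh stock from powder, ideally an unopened vial. A convenient strength is 100 mM, or 15.8 mg/mL, in water. Filter sterilize it and freeze single-use aliquots at minus 20 °C, or minus 80 °C for longer storage, protected from light.
2. Split one culture into untreated, old stock and fresh stock, using your usual dose and timing. Include 500 µM fresh inhibitor if you normally use less. Read the ratio and OD600, and save pellets for total heme. If the fresh stock restores the roughly 50% rise and the old one does nothing, you have your answer.
3. If both fail, check the medium and culture conditions. Look for a new batch, a change in pH, or stray hemin, which would bypass the block. A heavier inoculum or shorter treatment also weakens the effect, because existing heme has to be diluted by growth. Repeat in fresh medium, starting dilute enough for at least five or six doublings.
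4. If it still fails, streak the strain from the freezer and try a new lot of powder. Resistant cells are a realistic concern mainly if you have been propagating from treated cultures.

Should you need a depleted control in the meantime, use hem1Δ cells carrying the sensor, grown without 5-aminolevulinic acid and supplemented with ergosterol and Tween 80.

Go back over the past month's experiments as well. Any that used treated cells as the heme-free calibration limit will have underestimated occupancy, although the raw ratios from untreated cells should be fine. From now on, log the treated/untreated ratio on every run so that a fading stock shows up early.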